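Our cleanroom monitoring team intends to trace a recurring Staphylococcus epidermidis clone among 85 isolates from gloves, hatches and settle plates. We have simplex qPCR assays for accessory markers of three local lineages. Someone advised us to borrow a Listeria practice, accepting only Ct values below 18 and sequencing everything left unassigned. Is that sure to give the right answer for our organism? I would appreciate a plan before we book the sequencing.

No, the cutoff is not sure to transfer. Sequencing the unassigned isolates is the dependable part, because a genome identifies an isolate whether or not it carries your marker.

Within a persistent meat-plant Listeria monocytogenes clone of clonal complex 9, close relatives can differ in carrying the target gene, lmo1118. Those without it test negative even while the reference amplifies. In the simplex Listeria assays, signals from the wrong complex can also pass Ct ≤ 25, and requiring Ct < 18 largely prevents those calls. That number comes from one laboratory's assays, master mix and DNA input. For your markers, assume neither that they are stable nor that they vary.

I would proceed in this order.

1. Bring the extracts to a common DNA concentration and run duplicate simplex reactions under your assays' own conditions.
2. Put known members and nonmembers of each lineage on the first plate. Expect members to amplify early and nonmembers late or never. Set each cutoff just beyond the members' range and well before any nonmember signal. Leave results in any overlapping range unassigned.
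3. Test for the recurring clone's lineage first, accepting only clear positives in both wells.
4. Take negative and intermediate isolates through the other two assays. Each clear assignment elsewhere saves you a genome.
5. Confirm the species of the remainder with your usual staphylococcal identification method.
6. Sequence the S. epidermidis still unassigned, determine their lineages by multilocus sequence typing (MLST), and compare them with your clone by whole-genome MLST.
7. For any negative that belongs to the target lineage, search its assembly for the marker with BLAST to tell an absent gene from a failed reaction.

Book sequencing for every isolate remaining after step 5, and keep its sampling point in the investigation until its genome places it elsewhere.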